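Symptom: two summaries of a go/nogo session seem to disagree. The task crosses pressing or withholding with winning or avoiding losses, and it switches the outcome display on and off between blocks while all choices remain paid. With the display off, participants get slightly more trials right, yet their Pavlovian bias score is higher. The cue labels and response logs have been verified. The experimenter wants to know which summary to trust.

Split the change in accuracy into all four conditions, because both summaries can be right. Removing feedback tends to suppress pressing mostly for loss cues. Nogo-to-avoid then improves and go-to-avoid worsens, and each enlarges the bias, defined as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Gains in withholding can meanwhile lift the total. A bias larger by a third to a half is plausible, though evidence is sparse and limited to healthy adults.

To check yours, keep block types separate and fit accuracy ~ action × valence × block type × centered block number. Use +0.5 for nogo, avoid and display-off, and −0.5 otherwise. Look for a positive action × valence × block type term, with its participant random slope if estimable. Inspect the time trend and neighboring blocks, repeat with trial-level logistic regression, and report overall and go minus nogo accuracy.

Either caution or diminished perceived control could be responsible. To distinguish them, measure perceived control and compare models where go bias, Pavlovian weight or both depend on block type.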